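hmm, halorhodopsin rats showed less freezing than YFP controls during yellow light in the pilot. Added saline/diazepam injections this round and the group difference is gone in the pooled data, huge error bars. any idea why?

My best bet is the pooling. Diazepam usually reduces freezing, so it may have pushed both groups towards the floor, shrinking the difference and inflating the spread. Plot individual rats by virus and injection, comparing light off and on.

If the saline rats reproduce the pilot, test the virus by drug by light interaction. If diazepam rats were immobile even before the cue or light, sedation may be scoring as freezing, so check the videos and try 0.5 to 1 mg/kg. Visible light might also rouse sedated rats in both groups, narrowing the gap, so see whether YFP rats move at light onset under diazepam, even if they ignore it under saline.

If the difference is missing under saline too, suspect injection stress or weak inhibition. Give three days of mock injections, measure patch cord output, and check expression and fibre placement. Small pilots also overestimate effects, so size the next round for a smaller difference.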